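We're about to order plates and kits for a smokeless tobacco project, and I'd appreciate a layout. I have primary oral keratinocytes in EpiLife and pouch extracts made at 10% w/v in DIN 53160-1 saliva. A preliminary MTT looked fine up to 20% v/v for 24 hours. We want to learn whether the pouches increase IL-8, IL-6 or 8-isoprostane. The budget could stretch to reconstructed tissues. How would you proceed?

The natural first move is to take 20% as safe, dilute downward and compare with medium. However, DIN saliva itself can increase keratinocyte IL-8 over the 5–20% range, by up to roughly 15 times, and raise IL-6 while MTT stays normal. Spend your first kits on tobacco-free saliva, and let those results determine the design.

1. Buy full-thickness tissues if you can, and pair them with complete saliva containing mucin and enzymes. This is closer to the mouth, and a consistent IL-8 background is less likely. Still watch for reduced IL-6 and, with undiluted saliva, nearly doubled 8-isoprostane.
2. Measure all three markers across a blank series. Give tissues 20–100% apically, with buffer controls and air-exposed inserts to reveal the effect of liquid alone. Give monolayers 1, 2.5, 5, 10 and 20%, with medium controls.
3. Try each supernatant neat, 1:5 and 1:25, then assign dilutions by condition. Leave room for at least 15-fold higher IL-8 in monolayer blanks.
4. Divide each blank by its buffer or medium control. Use the highest percentage that keeps every marker inside a tolerance agreed beforehand from control variability. If there is none, switch models or make the extracts in culture medium.
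5. Measure the contents of any new extract. Tripling pouch loading may deliver less than triple the nicotine, and complete saliva may recover about a third less nitrosamine than your current recipe.
6. Make up every tobacco dose to the same total saliva content. Divide each result by its matched blank, and present absolute concentrations and the vehicle ratios beside it.
7. Challenge the chosen system with a known inflammatory stimulus in the vehicle, and replicate with other donors. This matters for tissues too, since their sensitivity to products is unconfirmed.

Treat my numbers as provisional, because supporting data are sparse. Don't count on adjusting calcium or osmolality, as the cause is unknown, and pilot again if you change medium or exposure time.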